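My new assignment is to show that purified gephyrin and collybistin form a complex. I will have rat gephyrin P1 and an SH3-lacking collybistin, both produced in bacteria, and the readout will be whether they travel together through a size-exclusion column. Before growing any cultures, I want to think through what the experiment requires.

I would normally keep just the trimers, but without lipid they won't give a complex I can see on the column. The higher oligomers will, so I mustn't discard them as aggregate. I'll pool them separately and mix them one to one with collybistin for half an hour on ice. Equimolar Folch brain lipids in dodecyl maltoside get trimers to assemble as well, and oligomers with lipids give the best yield. I'll go with that combination, and accept the void peak as complex if it holds both proteins and neither, run alone with lipid, produces a similar one.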